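Attaching a reporter gives a molecule new bulk and surface chemistry, which can change what it does. A hinged protein, for instance, may make poorer sensors with fluorescent proteins inserted into its moving loops than fused to its ends. The insertions probably impede folding or closing.

Likewise, two bacterial shell proteins, CcmK3 and CcmK4, purify together poorly when both are tagged at the C-terminus, but well when tagged at opposite ends, for reasons not fully understood. In each case, the reporter helps determine the result.

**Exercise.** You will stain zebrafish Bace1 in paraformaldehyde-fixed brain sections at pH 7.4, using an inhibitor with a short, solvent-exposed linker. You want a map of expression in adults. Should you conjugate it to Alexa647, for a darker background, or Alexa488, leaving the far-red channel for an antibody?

**Solution.** The reporter rivals its carrier in size, so it can affect binding. Here the inhibitor replaces the tagged protein, and lost affinity would make expressing regions appear empty. The earlier cases turn on placement, whereas this one turns on the reporter's identity.

With mammalian BACE1, one inhibitor's Alexa488 conjugate exceeds its Alexa647 conjugate in potency more than a hundredfold, and only the former stains fixed cells, though both stain live overexpressing ones. Zebrafish may differ, but binding should outrank background, so try Alexa488 first. Compare conjugate and parent on the fish enzyme, titrate from 100 to 300 nM on fixed sections, and accept only staining that excess unlabelled inhibitor blocks.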